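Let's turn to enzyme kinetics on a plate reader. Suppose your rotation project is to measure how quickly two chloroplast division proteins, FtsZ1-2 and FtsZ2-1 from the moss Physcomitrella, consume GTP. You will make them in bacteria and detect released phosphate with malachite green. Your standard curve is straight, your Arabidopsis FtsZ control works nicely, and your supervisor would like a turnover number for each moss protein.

You might reuse the control's buffer, but the moss proteins aggregate at neutral pH. Add salt to rescue them and you get precipitation again. You would be dividing your phosphate rate by a concentration of enzyme that is no longer in solution. Imitating the stroma is a poor guide too.

So write this down: 37.5 millimolar glycine at pH 10, 100 millimolar KCl, 5 millimolar magnesium chloride and 5 percent glycerol. Yes, ten. Get there with potassium hydroxide, because sodium inhibits these enzymes.

Now take it from the beginning. First, trim 86 residues of transit peptide from FtsZ1-2 and 42 from FtsZ2-1, put a cleavable His₆-SUMO tag on the front, and autoinduce at 22 to 25 degrees.

Second, break the cells in something already alkaline, say 50 millimolar glycine at pH 9.5, 100 millimolar KCl, 1 millimolar magnesium chloride and 5 percent glycerol. Supply half a millimolar GDP while you cut off the tag.

Third, let each protein choose its dialysis buffer. Try a little at pH 9.5 with 150 millimolar KCl, and a little at pH 10.5 with 50. Spin both and measure what stays dissolved. The evidence on solubility is thin, so this check is worth your afternoon.

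Fourth, put 7.5 micromolar protein into that pH 10 assay buffer at 25 degrees and add 5 millimolar GTP. Quench timed samples, dilute them into range, and read them against standards in matching buffer. Subtract a GTP-only blank, then divide the slope by the protein concentration.

Finally, check by electron microscopy that filaments form only with GTP.

Expect each subunit to use roughly one GTP every three to five minutes. That slowness is normal, and lowering the pH or adding potassium to hurry things will cost you your protein. Always quote the pH beside your number, because the rate in a chloroplast may be different.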